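This entry is for judging whether drug-treated Leishmania cultures will recover after washout. Viability scored by dye exclusion and GFP, relative to each line's antimony-only control, can mislead in both directions. In L. donovani promastigotes given ten days of antimony with bortezomib added for the last five, an antimony-sensitive line that stays arrested can score almost as well as its control, yet most of its cultures fail to regrow within three weeks. An antimony-resistant line can show almost no viable cells at two to five times the bortezomib IC50 and still regrow reliably.

The reversal probably arises in part from different baselines. The resistant line resumes dividing under antimony, so a tiny fraction of its control may represent more cells capable of regrowth. A few dividing cells near the detection limit are enough to repopulate a culture. The sensitive line's dye-excluding cells may have lost the ability to divide, or they may only be delayed, perhaps by bortezomib carried through the wash. Recovery can take five weeks even after antimony alone.

Measure recovery as the fraction of independent cultures that regrow for each line, dose and schedule, alongside antimony-only controls. One way is to wash at 1800 × g for 10 minutes, resuspend in drug-free growth medium at 26 °C, and inspect weekly for 21 days for motile promastigotes. Record absolute viable counts as well as ratios. Keep negative cultures for six to eight weeks, and report them as showing no regrowth by a stated day.

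To separate delay from lasting failure, count viable cells in treated and control cultures, wash thoroughly and plate a limiting dilution. Score it weekly for six to eight weeks and compare regrowth per cell counted as viable.

The mismatch depends on the drug. High apparent viability with poor regrowth can also follow antimony with the mitochondrial uncoupler FCCP added later. Expecting survivors to recover is right for these promastigotes after antimony alone, or when amphotericin B, miltefosine or paromomycin is added at its IC50 for the last five days. Giving amphotericin B with antimony from the start can reduce the sensitive line's recovery.

With other lines, other drugs or amastigotes, keep a few washed cultures as a cheap precaution, and check regrowth before committing to a costly experiment that depends on recovery. By default, use staining to describe cells at washout, and use regrowth by a stated day to decide which lines and treatments recover.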